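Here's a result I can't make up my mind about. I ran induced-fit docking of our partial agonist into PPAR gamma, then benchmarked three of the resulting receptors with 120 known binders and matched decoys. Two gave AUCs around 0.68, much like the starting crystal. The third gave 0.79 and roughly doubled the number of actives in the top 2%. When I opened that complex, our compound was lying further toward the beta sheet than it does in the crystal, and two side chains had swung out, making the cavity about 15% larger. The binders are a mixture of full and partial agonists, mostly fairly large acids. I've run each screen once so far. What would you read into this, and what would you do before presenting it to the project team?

I'd read it as a promising screening receptor, probably because the larger cavity admits big acids that clash in the crystal conformation. PPAR gamma has a large, adaptable pocket, so that is plausible. It doesn't show that your compound binds in the shifted position, and the crystal remains the better evidence for its pose. The main alternative is that the roomier pocket simply rewards size or charge. Picking the best of three also flatters the result, though chance alone is a less likely explanation for a gain of 0.11 with 120 actives.

Start with the data you already have. Plot score against heavy-atom count for each receptor, check that the decoys match on charge, and recalculate enrichment using only acids of similar size. If the advantage disappears, you need better decoys before choosing a receptor. Then see which actives were rescued, splitting them by scaffold and by full or partial agonism. Gains across several series are convincing, whereas gains in one suggest a specialist model.

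Next, inspect about 20 rescued poses. Full agonist acids should generally reach Tyr473, His323 and His449, while partial agonists often sit by the beta sheet near Ser342. Overlay other PPAR gamma structures to see whether your two rotamers occur experimentally, and cross-dock five to ten crystallographic ligands, looking for RMSDs under 2 Å.

Finally, repeat the crystal and third-receptor screens three times with different seeds or starting conformers, and bootstrap the paired difference by scaffold. Test on fresh binders too, ideally partial agonists alongside measured inactives.

If the gain survives, present it as a model that improves retrospective recognition of binders, with confidence intervals and actual counts in the top 2%, making clear that it doesn't predict efficacy. If it only helps large acids, use it alongside the crystal, and if it vanishes, keep the crystal.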